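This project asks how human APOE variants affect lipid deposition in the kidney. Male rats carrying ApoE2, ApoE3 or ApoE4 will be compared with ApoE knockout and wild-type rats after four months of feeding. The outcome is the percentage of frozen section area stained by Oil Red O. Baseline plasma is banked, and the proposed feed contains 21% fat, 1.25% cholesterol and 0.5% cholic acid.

**Diet selection.** The proposed Paigen feed will be replaced because it could eliminate two genotypes before tissue collection. All knockouts may die suddenly within two weeks, apparently from pulmonary edema, and ApoE2 rats may succumb about as quickly with fat emboli. Months of tolerance in the other genotypes offer no assurance.

**Preliminary check.** The mortality evidence is limited to one laboratory's Sprague Dawley males, and findings elsewhere are mixed. Staff must therefore test a reduced-fat diet in a few of our knockouts and ApoE2 rats for at least four weeks, leaving the others on chow. They will record breathing and activity twice daily, and lipids at baseline, about day five and weekly.

**Decision rules.** Persistently steep lipid increases will end feeding, and labored breathing will prompt euthanasia. Edema or emboli at necropsy will disqualify the diet, leaving chow as the fallback.

**Analysis.** We will average 100 × stained area / tissue area across each rat's sections, compare against chow groups of the same genotype, and report all deaths by group.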